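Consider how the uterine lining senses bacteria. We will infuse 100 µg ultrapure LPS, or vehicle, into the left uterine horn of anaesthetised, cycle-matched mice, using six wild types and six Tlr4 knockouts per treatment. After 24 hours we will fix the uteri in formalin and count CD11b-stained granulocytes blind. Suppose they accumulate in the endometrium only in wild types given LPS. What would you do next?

We would read this as TLR4-dependent recruitment, since the vehicle groups account for the procedure and cycle matching accounts for normal granulocyte traffic. We might wonder whether escaped LPS produced it through generalised inflammation, as 100 µg is roughly 4 to 5 mg/kg and some may be absorbed. However, the endometrium meets by far the highest concentration, and granulocytes need local endothelial activation and chemokines to enter tissue. Circulating LPS mainly lodges them in lung and liver vessels, so it is a poor explanation for an infiltrate in the infused lining, and its effects would require TLR4 anyway.

What we still do not know is which cells detect the LPS, because the knockout removes the receptor from epithelium, stroma and leukocytes alike. We would therefore next isolate endometrial epithelial and stromal cells from both genotypes, check their purity, and treat them with ultrapure LPS or vehicle. We would measure CXCL1 and interleukin-6, looking for secretion by wild-type cells alone to identify which populations can sense LPS and summon granulocytes.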